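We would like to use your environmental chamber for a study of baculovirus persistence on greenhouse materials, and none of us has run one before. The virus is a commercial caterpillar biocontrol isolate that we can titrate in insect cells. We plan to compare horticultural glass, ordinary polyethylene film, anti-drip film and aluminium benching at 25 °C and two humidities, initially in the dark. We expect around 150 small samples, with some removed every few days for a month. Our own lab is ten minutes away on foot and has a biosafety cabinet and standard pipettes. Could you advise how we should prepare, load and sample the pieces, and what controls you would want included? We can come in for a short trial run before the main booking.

Please do book a trial, ideally three days, to check recovery, drop footprints and humidity stability. We'd run the chamber at 25 °C with sealed boxes over saturated magnesium chloride (33%) and sodium chloride (75%), three boxes per humidity, each with a logger.

Cut 2 cm squares and clean with ethanol, except the anti-drip film, whose surfactant washes off. Dry 10 µL spots in your cabinet and carry them over in sealed containers. Triplicates on days 0, 3, 7, 14, 21 and 28 use 144 pieces. Take one per material from each box and elute in 2 mL medium in your lab.

Drops spread on anti-drip film, and sparser deposits may lose infectivity sooner, though that's uncertain for baculovirus. To mimic spraying, keep drops identical and report infectious units per wetted mm². To compare materials apart from spreading, scale concentration to footprint.

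Include uninoculated blanks, virus in sealed tubes and surface washings checked for cell toxicity and assay interference.

Confirm your virus form first, because commercial occlusion bodies far outlast budded virus and need alkaline release or a larval bioassay.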